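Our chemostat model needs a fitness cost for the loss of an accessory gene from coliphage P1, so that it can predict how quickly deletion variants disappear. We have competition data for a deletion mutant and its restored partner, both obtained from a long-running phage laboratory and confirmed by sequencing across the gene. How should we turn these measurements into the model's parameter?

Sequence the entire genomes of both competing stocks before fitting anything. The slope of log(mutant/restored) against time measures selection on whole phages, so approximately

slope = deletion effect + effect of unshared mutations.

Isolation, propagation and mix-ups can leave a dozen or more protein-changing differences between partners whose target alleles are correct. Repeating the competition preserves that second term, and every forecast would inherit it. Use the slope as the deletion's effect if the genomes otherwise match. If they do not, derive a fresh pair from one clone, sequence it and repeat the competition.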